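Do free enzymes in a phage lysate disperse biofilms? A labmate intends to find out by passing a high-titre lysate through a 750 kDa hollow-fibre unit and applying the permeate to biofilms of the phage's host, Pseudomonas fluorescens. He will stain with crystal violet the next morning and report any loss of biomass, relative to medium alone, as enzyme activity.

The weak point is that phage in the permeate could multiply overnight and strip the biofilm themselves. The membrane rating does not exclude this. Oyster herpesvirus can cross 750 kDa fibres, conceivably by way of oversized pores, and the roughly 5% that arrives is enough to kill injected oysters. His phage will have its own rate of passage, but even 99.9% removal from a billion particles leaves a million.

He should trial about 10 ml of lysate without diluting it. A 750 kDa unit feeding a 500 kDa unit is a sensible opening choice, given that the pair renders the oyster material nonlethal. After restoring the fractions to the loaded volume, he should compare feed, retentate and permeate by phage qPCR and calculate genomes per well.

The deciding test is a plaque assay on a sensitive host, with lysate and medium controls. He should also incubate at least one well's dose of permeate with growing host overnight and plate that, to reveal rare phage.

If the permeate gives plaques in either test, he should revise the separation before treating any biofilms.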